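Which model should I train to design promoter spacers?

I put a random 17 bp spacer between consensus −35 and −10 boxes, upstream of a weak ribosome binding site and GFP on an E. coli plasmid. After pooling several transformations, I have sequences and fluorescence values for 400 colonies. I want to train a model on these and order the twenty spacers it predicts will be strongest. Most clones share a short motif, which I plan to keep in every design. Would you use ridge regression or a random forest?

Check the training set first, because either model learns only from variants that formed colonies. Promoters this close to optimal can lose most variants during cloning, even with weak translation. Your best clones may mark a survival limit, and that shared motif may keep cells alive by reducing transcription.

1. Rebuild the library beside two controls, one with 15 bp spacers and one with your random region but no boxes. Match DNA amounts and competent cells, and replicate the assemblies.
2. Divide library colony yield by each control's yield. A deficit beyond replicate variation suggests selection.
3. Sequence several dozen clones from each. Compare the motif's frequency with chance (1/4^k for k fixed bases) and with the boxless control, which exposes synthesis bias.
4. If it is enriched, fix it in an otherwise random library and see whether output falls.

If yield and composition match the controls, start with ridge regression. Otherwise, restrict predictions to recoverable promoters and don't treat commonness as evidence of strength. Evidence for this loss comes from one host, vector and reporter, so let your controls decide.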